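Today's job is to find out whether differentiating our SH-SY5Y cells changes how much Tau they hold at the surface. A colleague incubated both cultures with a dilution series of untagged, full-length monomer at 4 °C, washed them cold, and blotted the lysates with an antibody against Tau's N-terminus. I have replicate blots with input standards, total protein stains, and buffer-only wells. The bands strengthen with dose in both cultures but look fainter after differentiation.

I should subtract each culture's own buffer-only signal before comparing the curves, because these cells make some Tau themselves and differentiation can change that baseline.

Is there any reason to distrust the ligand first? There would be if it carried something bulky, such as APEX2, on its N-terminus. Such a fusion can lose surface binding even with its heparin-binding repeats intact, probably because the enzyme covers a binding region near that end. I would then want a C-terminal version and a comparison of both orientations on cells.

Here, though, the Tau was untagged. The antibody does recognize the N-terminus, but it met the protein only on the blot, long after binding and washing were over. Nothing was attached that could obstruct binding, so I have no new constructs to make.

I will proceed normally, checking that the bands lie within the linear range of the standards, normalizing to total protein, and plotting baseline-corrected signal against dose. If the difference holds across replicates, I will report that differentiated cells retain less added Tau per unit of cell protein.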